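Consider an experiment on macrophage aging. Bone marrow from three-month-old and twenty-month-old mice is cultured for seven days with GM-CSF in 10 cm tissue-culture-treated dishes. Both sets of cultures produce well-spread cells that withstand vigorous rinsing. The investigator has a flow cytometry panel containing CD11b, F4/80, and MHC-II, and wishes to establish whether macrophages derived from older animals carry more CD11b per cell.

The temperature and duration of detachment can affect this comparison. Incubating stubborn cells in Accutase at 37°C seems gentle, yet it partly reduces CD11b staining, probably by proteolysis, and often fails to release them all. Old and young cultures may lose different amounts even when processed side by side.

Keep the digestion short and finish mechanically. After a rinse in calcium- and magnesium-free PBS, cover the cells with 4 mL of Accutase at room temperature for exactly ten minutes. Pipette the freed cells into cold medium with 10% serum. A substantial attached population is normal and should be gently scraped into cold PBS straight away. Combine both portions, centrifuge at 300 × g for ten minutes, wash, and stain with the panel and a viability dye.

Because the size of the effect is not well established, include sister dishes of each age, scraped after 15 minutes in EDTA on ice. For each marker, calculate the Accutase-to-EDTA intensity ratio in equivalent live-cell gates. A shortfall from one exceeding replicate variation favors briefer digestion or EDTA. Examine viability and subset frequencies as well, since either harvest can alter the population recovered.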